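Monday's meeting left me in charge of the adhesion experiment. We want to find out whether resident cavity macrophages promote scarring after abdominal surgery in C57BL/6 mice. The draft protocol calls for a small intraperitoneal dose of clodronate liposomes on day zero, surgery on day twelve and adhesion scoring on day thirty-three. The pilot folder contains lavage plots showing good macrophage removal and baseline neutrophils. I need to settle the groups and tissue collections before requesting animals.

What would a changed adhesion score tell me? The pilot shows an emptied cavity without obvious inflammation, but liposomes also leave by the lymphatics and reach the liver through the blood. I should expect most Kupffer cells to be gone within a day, and perhaps some omental macrophages. Counting at the end would miss that, because monocytes fill the vacancies and acquire the usual Kupffer markers.

I will use 0.0625 mg per mouse, diluting 12.5 µl of the 5 mg/ml suspension to 250 µl in PBS. That keeps inflammation down. I have no grounds to assume that going lower would protect the liver.

My most important extra collection is at 24 hours, while the loss is still visible. I need treated and control mice then, on day twelve and on day thirty-three, taking lavage, liver and omentum each time.

My Kupffer gate will be F4/80-high and CD11b-intermediate. Requiring TIM4 would discard the fresh replacements, so I will record the total first and then divide TIM4-positive cells by that total. If only the total recovers, the population has turned over. In the omentum, TIM4 is concentrated in CD102-positive macrophages, so I will separate by CD102 before comparing groups.

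By day thirty-three, some recruits may have switched TIM4 on. I will request a fate-mapped cohort to avoid mistaking them for survivors.

Attribution needs its own group. On day eight, depleted mice will receive 100,000–200,000 purified congenic cavity macrophages, and I will see whether their adhesions resemble those of controls. I must look for donors in the omentum too, since they can settle there after depletion.

The supporting evidence is narrow, especially for omental loss, so I will rely on measurements with our own batch. I also cannot say whether new Kupffer cells change healing. Without rescue, I can claim only an effect of losing macrophages at several sites.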